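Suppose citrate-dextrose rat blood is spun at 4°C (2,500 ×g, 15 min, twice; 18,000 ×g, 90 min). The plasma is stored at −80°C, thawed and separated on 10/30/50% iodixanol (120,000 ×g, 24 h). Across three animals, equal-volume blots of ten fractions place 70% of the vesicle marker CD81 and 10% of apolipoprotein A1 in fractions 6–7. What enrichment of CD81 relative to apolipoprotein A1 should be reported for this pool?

With equal volumes loaded from ten equal-sized fractions, and bands in the linear range, each lane's share of the summed signal estimates that fraction's share of the recovered protein. Each marker is compared with its own total, so differences in antibody sensitivity cancel.

Could the handling distort the result? Chilling can activate platelets, and freezing any that remain can create extra membrane fragments. However, two low-speed spins and 90 minutes at 18,000 ×g remove essentially all platelets before freezing. The long spin also removes some larger vesicles, but these steps all precede the gradient. They determine what is loaded, while the enrichment describes how that material is then separated, so they do not change the calculation.

Fractions 6–7 contain 0.70 of the recovered CD81 and 0.10 of the recovered apolipoprotein A1. Their CD81-to-apolipoprotein A1 ratio is therefore 0.70/0.10 = 7 times the ratio across the whole gradient. Put another way, the pool retains most of the vesicle marker while excluding 90% of the HDL marker. Calculating the ratio separately for each of the three animals will give its spread.

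Report an approximately sevenfold enrichment of CD81 over apolipoprotein A1 in fractions 6–7, relative to the total material recovered from the gradient.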